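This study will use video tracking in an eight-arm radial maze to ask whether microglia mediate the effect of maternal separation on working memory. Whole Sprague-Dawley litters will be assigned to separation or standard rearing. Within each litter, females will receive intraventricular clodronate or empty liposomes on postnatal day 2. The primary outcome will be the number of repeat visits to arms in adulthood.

Each error count comes from an animal whose history includes rearing, anesthesia, injection and the injected material. That material is active even without clodronate, since empty liposomes on day 2, unlike day 10, lower the amoeboid percentage of frontal microglia a day later. Whether this shapes adult behavior remains unresolved. We will therefore add saline-injected and uninjected females to both rearing conditions.

We will model errors using rearing, treatment and their interaction, with litter as a random effect. Sample size will be based on the interaction. After estimating the separation effect for each treatment, we will make three comparisons:

1. Empty liposomes against saline will test the contribution of the vehicle.
2. Saline against no injection will test the contribution of the procedure.
3. Clodronate against empty liposomes will test prevention by depletion.

Significance in one group and its absence in another will not count as a difference. If liposomes clearly enlarge the deficit, subsequent cohorts will use liposome-free depletion. We will ascribe impairment to separation alone only if uninjected females show it.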